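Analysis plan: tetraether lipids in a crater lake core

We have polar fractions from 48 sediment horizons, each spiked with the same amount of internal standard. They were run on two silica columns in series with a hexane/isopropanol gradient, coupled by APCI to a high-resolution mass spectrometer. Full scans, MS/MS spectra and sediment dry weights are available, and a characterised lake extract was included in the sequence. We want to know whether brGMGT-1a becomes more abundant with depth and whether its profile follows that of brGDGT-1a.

The search window depends on the separation. On long C18 methanol/isopropanol gradients, brGMGT-1a is best sought as a double peak within the minute after brGDGT-1a. An analyst who expects it early, by analogy with bridged isoprenoid tetraethers, can miss it there. Our separation uses silica and hexane/isopropanol, which is normal phase, so that problem does not arise. We will use the customary late window.

1. Extract brGDGT-1a at m/z 1022.010 with a tolerance of about 3 ppm, and record its retention time in each run.

2. Extract m/z 1019.994 and look for brGMGT-1a roughly 20 minutes later. Set the exact boundaries from the characterised extract, since the gap depends on the gradient.

3. Assign brGDGT-1b separately. It shares this formula, but elutes among the ordinary brGDGTs, well ahead of the bridged compounds.

4. Check the MS/MS spectrum of each late candidate. Unbridged brGDGTs readily lose a whole alkyl chain, whereas the bridge suppresses that loss.

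5. Integrate the protonated ion of every confirmed brGMGT-1a isomer, keeping both the individual areas and their sum. Integrate brGDGT-1a and the internal standard using the same baseline rules throughout the core.

6. Divide each compound's area by the internal standard area and by the dry weight extracted. Record horizons without a confirmed peak as non-detections.

7. Plot both normalised signals against depth. Describe the direction of each trend and whether the two profiles rise and fall at the same horizons.

These values will show how each lipid changes down the core. Without response factors, we will not present their quotient as a true concentration ratio. The existing runs are suitable for this analysis, and the usual retention windows need no revision.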